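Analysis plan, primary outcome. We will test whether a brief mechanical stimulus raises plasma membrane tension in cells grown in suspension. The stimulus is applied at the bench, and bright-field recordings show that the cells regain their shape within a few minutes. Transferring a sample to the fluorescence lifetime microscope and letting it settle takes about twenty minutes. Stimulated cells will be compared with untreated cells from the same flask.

Live imaging would probably record recovered cells, so we will fix them first. Flipper-TR lifetime differences can survive paraformaldehyde, with stretched membranes still reading higher.

Cells will be stained alive (1 µM, 40 minutes, 37 °C) before stimulation. Untreated, just-stimulated and ten-minute recovery aliquots will each receive 4% paraformaldehyde for 15 minutes at room temperature. The outcome is relative lifetime change against fixed untreated cells.

Because validation is limited, cells identically fixed while swollen in half-strength phosphate-buffered saline must read above full-strength controls. Otherwise, we will treat a null result as uninterpretable.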